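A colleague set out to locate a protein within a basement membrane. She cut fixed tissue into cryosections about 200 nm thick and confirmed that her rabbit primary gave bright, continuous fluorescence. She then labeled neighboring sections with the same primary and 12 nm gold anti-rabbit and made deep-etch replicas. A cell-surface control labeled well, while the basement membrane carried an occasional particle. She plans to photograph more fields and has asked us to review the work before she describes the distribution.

The telling detail is that her positive control is exposed, whereas her target is buried in dense matrix. The control shows that the gold works, and the fluorescence shows that the primary binds. Neither shows that gold can reach that primary. Bulky conjugates probably enter cross-linked matrix poorly, even in thin sections, so more photographs may only record the few accessible sites.

She should repeat the labeling with three layers. An unconjugated antibody between primary and gold may reach buried primaries and present more numerous, more accessible binding sites. Steps are at room temperature unless specified.

1. Refix mounted sections for 20 minutes in 4% paraformaldehyde, wash, and quench in PBS containing 50 mM glycine.
2. Block overnight at 4°C in 2% IgG-free BSA/PBS. Anti-goat gold binds the IgG in goat serum and can recognize bovine IgG.
3. Incubate with primary in blocking buffer overnight at 4°C, then give three 20-minute PBS washes.
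4. Add unconjugated goat anti-rabbit IgG, initially at the fluorescent secondary's concentration for two to three hours, and repeat the washes.
5. Add 12 nm gold anti-goat, about 1:15 in blocking buffer, for two hours.
6. Give three 10-minute PBS washes and fix in 2% glutaraldehyde.

She should titrate this bridge against sections lacking primary or bridge, scoring particles per length of membrane, and retain the surface control. The benefit has only qualitative support from one matrix protein, so a two-layer section belongs in the same run. Super-resolution fluorescence on matching sections, if available, would check the pattern.

The bridge can put particles up to roughly 10–15 nm farther from their epitopes. She can therefore describe widely separated layers, but should not distinguish positions only 10–20 nm apart.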